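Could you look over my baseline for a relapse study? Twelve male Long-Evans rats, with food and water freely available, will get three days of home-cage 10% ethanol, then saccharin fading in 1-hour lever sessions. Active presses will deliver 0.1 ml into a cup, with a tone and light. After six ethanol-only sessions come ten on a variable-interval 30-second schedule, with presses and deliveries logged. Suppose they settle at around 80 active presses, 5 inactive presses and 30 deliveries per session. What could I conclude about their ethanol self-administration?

Following the ethanol from pump to rat, thirty deliveries put 3 ml in the cup, containing about 0.24 g of ethanol if the solution is 10% by volume. For a rat of roughly 400 to 500 g, that is about 0.5 to 0.6 g/kg per session.

Your log stops at the cup, so some of that could be left behind. Evaporation and spillage should be small with prompt drinking, but could the rats be pressing without drinking, perhaps for the tone and light or from their saccharin history? To overturn your interpretation, they would have to abandon most of the fluid while continuing to work through sixteen unsweetened sessions. Cues can support some pressing, but 3 ml is easily drunk, these rats have been trained to drink it, and responding left over from saccharin should be declining rather than settling. Most of it is probably consumed, although an individual rat could be an exception. Measuring what remains in each cup after sessions will settle that cheaply.

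Once swallowed, the ethanol is being cleared at very roughly 0.3 g/kg per hour, which is substantial beside this dose. Blood levels will probably be modest and depend on how early the drinking occurs. Thirty deliveries from 80 presses, against a schedule ceiling of about 120, is compatible with responding in bouts. This limits claims about intoxication but does not undermine the baseline.

You could conclude that the rats have acquired stable, lever-selective ethanol self-administration, with a 16:1 preference for the active lever, and that this is a suitable baseline for extinction and reinstatement. Report roughly 0.5 to 0.6 g/kg, recalculated from individual weights, as estimated intake, treating it as an upper limit until the cups are checked. The data would not establish dependence or intoxication.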